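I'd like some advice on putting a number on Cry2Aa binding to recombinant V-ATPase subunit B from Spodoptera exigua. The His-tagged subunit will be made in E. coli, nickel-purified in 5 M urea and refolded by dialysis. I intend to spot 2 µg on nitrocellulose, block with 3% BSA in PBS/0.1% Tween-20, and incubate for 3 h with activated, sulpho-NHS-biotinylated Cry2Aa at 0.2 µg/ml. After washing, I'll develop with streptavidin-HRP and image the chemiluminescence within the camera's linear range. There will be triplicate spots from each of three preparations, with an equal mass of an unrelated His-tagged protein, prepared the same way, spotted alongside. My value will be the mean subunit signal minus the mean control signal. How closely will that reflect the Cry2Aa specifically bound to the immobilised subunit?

Let's start with what could light up a spot without the toxin recognising anything. Streptavidin-HRP could stick to the refolded subunit or find traces of the biotin carrier protein from E. coli, and biotinylation could make Cry2Aa stickier by neutralising lysines. To matter, these effects would have to supply a sizeable share of the signal and favour the subunit over the control. Streptavidin has low background in BSA and Tween, a few biotins are a small change to a protein of roughly 60 kDa, and we have no reason to expect the subunit to bind biotin. The control also shares the tag, host and purification, so we should expect little of this to survive subtraction.

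Next we have the urea, dialysis and nitrocellulose, which can leave hydrophobic patches exposed. This is the more credible worry, because an unrelated protein need not misfold in the same way. However, we are offering only about 3 nM toxin, against roughly 450 µM albumin during blocking, with detergent present. That disfavours weak, indiscriminate sticking. It could dominate a faint signal, but is less likely to explain a strong one, provided we spin out aggregates and measure the protein before spotting.

Finally, Tween and washing can remove some spotted protein and any rapidly dissociating toxin. A total-protein stain on a parallel washed strip will show whether the two proteins are retained similarly.

So if the subunit spots stand well above the control, we can expect the difference to be a reasonable relative measure of specifically bound Cry2Aa that survives washing. To demonstrate saturability, we can add a strip with a several-hundredfold excess of unlabelled toxin, which should remove most of the signal, and a strip without toxin, which should be nearly blank. The value will be in arbitrary units and will describe the immobilised, refolded subunit, without giving an affinity or establishing a receptor role.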